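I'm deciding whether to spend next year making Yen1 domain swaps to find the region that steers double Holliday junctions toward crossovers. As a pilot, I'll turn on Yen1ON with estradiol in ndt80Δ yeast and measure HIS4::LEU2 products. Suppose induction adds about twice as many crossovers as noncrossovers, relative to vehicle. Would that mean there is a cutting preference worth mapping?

That result alone wouldn't justify the swaps. Breaks keep forming in this arrest, and they cause a crossover excess among Yen1ON's products that disappears when breakage stops. Vehicle subtraction leaves that skew in place, so you could spend a year mapping a preference the enzyme may not have.

Check whether uninduced products are still rising. If so, as I expect, run the pilot in a REC104-FRB anchor-away strain. Once most cells are fully synapsed at seven hours, stop breaks in half with 1 µg/mL rapamycin and give the rest DMSO. An hour later, divide each between 4 µM β-estradiol and vehicle. Make sure products level off with rapamycin only.

Calculate crossovers gained over noncrossovers gained from eight to twelve hours with rapamycin plus estradiol, and compare it with the vehicle-subtracted DMSO ratio. Expect the first to be near one. That wouldn't prove unbiased cleavage, since other pathways may contribute, but it would leave you no bias to map with this assay. Order the constructs only if a crossover excess survives shutdown.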